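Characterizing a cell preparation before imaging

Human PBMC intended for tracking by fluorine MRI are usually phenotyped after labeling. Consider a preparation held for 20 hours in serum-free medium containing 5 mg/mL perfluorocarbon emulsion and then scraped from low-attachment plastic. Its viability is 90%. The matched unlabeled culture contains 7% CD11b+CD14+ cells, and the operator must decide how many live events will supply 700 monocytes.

Simple division suggests 10,000 events, but these might contain only 40–80 monocytes. Overnight labeling can leave about a tenth of the expected frequency, even in a healthy, carefully harvested culture. Multiply the unlabeled fraction by a cautious 0.05 before dividing: 700 / (0.07 × 0.05) = 200,000 live events. Also compare absolute monocyte yields between the cultures, because viability describes only the cells collected. This allowance is based on sparse evidence. Check it with paired cultures from several donors, and adopt a factor just under the lowest ratio.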